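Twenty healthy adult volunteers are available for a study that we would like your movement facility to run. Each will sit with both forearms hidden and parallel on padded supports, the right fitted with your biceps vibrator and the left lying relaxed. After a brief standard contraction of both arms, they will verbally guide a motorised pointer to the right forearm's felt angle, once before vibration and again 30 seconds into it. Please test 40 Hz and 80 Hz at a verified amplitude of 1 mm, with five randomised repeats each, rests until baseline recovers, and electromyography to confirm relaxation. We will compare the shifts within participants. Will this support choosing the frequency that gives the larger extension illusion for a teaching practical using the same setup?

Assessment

Changing from 40 Hz to 80 Hz can also change how far a vibrator travels, which would leave you comparing stroke as well as rate. Your amplitude is verified at 1 mm for both, so that concern falls away. Doubling the frequency still quadruples peak acceleration, but that is part of the stimulus your students will receive from the same equipment.

The higher frequency might provoke more reflex contraction of the biceps, which could flex the elbow or weaken the feeling of extension. Your forearms are supported and electromyography will confirm relaxation, so this should not pass unnoticed. Trials could also begin in different states, because spindle sensitivity depends on recent contraction and vibration leaves aftereffects. The standard contraction gives each trial the same muscle history, the rests restore baseline, and randomisation spreads any remaining drift across both frequencies.

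The left arm deserves a thought, since the brain draws on signals from both arms when judging their positions. If volunteers moved it to match the right, its own changing spindle signals would enter the measurement. Here it lies still and equally conditioned throughout, and the response is spoken, so its contribution should be the same at both frequencies. Any constant bias in aligning a visible pointer with a hidden arm cancels when you subtract the reading taken before vibration.

The illusion may also build or fade at different rates at the two frequencies, so the winner at 30 seconds need not be the winner at five. You are reading both at the same moment and choosing for a practical with the same setup, which makes this the relevant comparison. Averaging five repeats steadies each person's estimate, and twenty paired comparisons should detect a difference large enough to matter in a classroom.

You can proceed with the study as described. I am confident that it offers a fair basis for picking the frequency with the larger extension illusion for your practical.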